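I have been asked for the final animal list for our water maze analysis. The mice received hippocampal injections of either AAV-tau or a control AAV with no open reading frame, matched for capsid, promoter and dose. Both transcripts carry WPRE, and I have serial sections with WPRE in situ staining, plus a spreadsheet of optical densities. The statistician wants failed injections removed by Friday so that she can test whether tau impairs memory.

My definition of a failed injection will decide who remains in the control group. One density cutoff would discard good controls, because non-coding RNA tends to appear as sparse dots while a coding message fills the cell. It probably stays nuclear or decays sooner. I should expect that gap even if tau has killed neurons.

I will therefore base the list on where the label lies, fixing the rule before I see any maze scores.

First I will set detection on pilot sections so that single dots register and uninjected tissue stays essentially blank. Then I will outline the territory containing labeled cells through each series, and divide its area inside the hippocampus by total hippocampal area. Faint dots throughout the target earn a place on the list. Missing or misplaced label means exclusion, once I have ruled out failed staining.

The evidence for this pattern is narrow, so I will check it at high power with a nuclear counterstain. Claiming equal delivery would also take vector DNA measurements from tissue collected before degeneration.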